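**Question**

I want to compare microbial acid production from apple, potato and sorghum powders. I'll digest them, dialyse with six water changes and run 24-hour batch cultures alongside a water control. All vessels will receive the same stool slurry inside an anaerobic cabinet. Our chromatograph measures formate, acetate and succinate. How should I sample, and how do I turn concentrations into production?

**Best answer**

Most people would worry about differences between stool donors, but your shared slurry keeps those out of the food comparison.

Think instead about converting an amount found into an amount made. If material also arrives by another route, and the blank has no such route, the conversion gives too much. Chemists meet this when sampling tissue pollutants with silicone: absorbed fat brings extra pollutant, in amounts that vary by organ, so they correct each sheet individually.

In your cultures, the other route is the digest itself. Acids present in food or released during digestion can survive even thorough dialysis, and water won't reproduce them. Final concentration minus the control would overstate production by their starting difference, possibly reversing your ranking.

Give every food its own time-zero measurement, because an acid that looks produced may have started high and fallen. Take the water control through digestion and dialysis too. Sample all vessels immediately after inoculation, centrifuge promptly and freeze the supernatants. Repeat at 5, 10, 16 and 24 hours, as formate and succinate can peak early.

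For each acid, calculate ΔC = C(t) − C(0) in each vessel, then take ΔC(food) − ΔC(control). Report that as the food's effect on net production, together with the starting concentrations and the uncertainty across replicates.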